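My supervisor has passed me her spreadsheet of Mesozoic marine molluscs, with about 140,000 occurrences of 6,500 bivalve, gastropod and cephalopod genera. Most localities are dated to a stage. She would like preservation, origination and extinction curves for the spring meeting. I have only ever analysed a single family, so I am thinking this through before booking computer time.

Can I reuse my old PyRate settings? Metropolis-Hastings would crawl, so I need Gibbs sampling, and that means deleting -mG. With Gamma heterogeneity included, Gibbs chains can sit convincingly still at quite different preservation rates, probably through poor mixing. Without it, the samplers are practically interchangeable, which I can verify on the oysters.

Could I save time with a single run? No, because its diagnostics describe only where it has been. I need ten age randomisations, drawn by collection, with Permian and Palaeogene records included. After -PPmodeltest, I'll use -pP 1.5 0 and 10 million iterations, dropping the first tenth and extending until all effective sample sizes pass 200. Nothing gets merged until I've superimposed the stage-level preservation rates. Wide disagreement that persists between chains given identical ages would mean nonconvergence.

Gibbs blurs diversification rates, so the -ginput mean times go into LiteRate for an initial 200 million iterations, followed by convergence checks, burn-in removal and pooling.

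I must tell her that this treats fragile and sturdy shells alike. Exploring that difference calls for smaller Metropolis-Hastings runs with -mG.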